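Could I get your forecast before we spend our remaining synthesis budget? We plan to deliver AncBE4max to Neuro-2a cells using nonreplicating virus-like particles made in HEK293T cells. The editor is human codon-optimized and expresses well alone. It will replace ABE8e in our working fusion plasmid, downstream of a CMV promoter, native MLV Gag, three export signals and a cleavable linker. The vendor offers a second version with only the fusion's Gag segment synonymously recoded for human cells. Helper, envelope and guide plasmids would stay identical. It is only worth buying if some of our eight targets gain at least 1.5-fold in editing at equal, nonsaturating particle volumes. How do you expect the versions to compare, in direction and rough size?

Both plasmids encode exactly the same protein, so cleavage, nuclear export of the protein and deaminase activity should match. Any difference has to arise earlier, in how much full-length fusion the producer cells make. Neuro-2a being a mouse line does not matter for codon choice, because those cells receive finished protein.

It is tempting to say that a mouse virus already has acceptable codons for human cells. However, recoding also changes how an RNA is processed. Native gag normally sits in an unspliced viral RNA, with other parts of the genome helping it leave the nucleus. Removed from that setting, it can express poorly, and it carries splice donor sequence that can pair with acceptors downstream. Your three export signals act on the protein and cannot fix either problem.

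Do your earlier successes rule this out? The editor expressing well alone tests a message without gag. The working ABE8e fusion is more reassuring, but swapping the editor changes the available splice acceptors. ABE8e is also a very fast enzyme that can edit well from a small dose, so it could hide mediocre loading. The larger AncBE4max is more likely to be limited by how much each particle delivers.

More fusion could backfire by crowding out helper Gag-Pol and impairing assembly. That would matter most if the native fusion were already abundant, which seems less likely with this cargo. Because you are comparing equal, nonsaturating volumes, extra delivered editor should show up as extra editing, and you need only some targets to respond.

Buy the recoded version. I expect it to edit better, typically by about 1.5- to 2-fold, with some targets gaining little. This is a forecast from mechanism, and I put the chance that at least a couple of your eight targets clear your threshold at roughly seven in ten.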